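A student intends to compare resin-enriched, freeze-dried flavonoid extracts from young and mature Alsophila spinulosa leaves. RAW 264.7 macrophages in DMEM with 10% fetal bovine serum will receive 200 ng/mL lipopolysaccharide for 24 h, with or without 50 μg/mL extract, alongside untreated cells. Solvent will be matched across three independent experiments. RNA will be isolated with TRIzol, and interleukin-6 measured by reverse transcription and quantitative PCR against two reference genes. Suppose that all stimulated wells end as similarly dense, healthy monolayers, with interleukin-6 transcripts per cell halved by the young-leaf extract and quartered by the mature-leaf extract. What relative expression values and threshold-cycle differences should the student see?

Starting at the cells, toxicity could lower interleukin-6 expression, but a twofold or fourfold effect from dying cells should come with visible damage or cell loss. Your monolayers are similarly dense and healthy, and the reduction is already specified per cell, so that explanation does not hold up.

Next, plant polyphenols can follow RNA through isolation and inhibit reverse transcription or PCR. Here, though, most of the 50 μg/mL extract leaves with the medium, and phase separation and washing remove more. Any general loss or inhibition affects the reference transcripts too and largely cancels. Mimicking even one cycle would require a twofold selective effect on interleukin-6, which is unlikely.

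Finally, normalization requires the reference transcripts to stay steady. Both would have to shift about twofold on average to create or erase the smaller effect. That is unlikely in these cultures, and their threshold cycles at equal RNA input will provide a check.

With lipopolysaccharide alone set to 1, the student should see about 0.50 for young-leaf extract and 0.25 for mature-leaf extract. At near-perfect amplification efficiency, the reference-normalized threshold cycles will be about one and two cycles later, respectively, giving ΔΔCt values of +1 and +2 and one cycle between extracts. Untreated cells should come up many cycles later, possibly near the detection limit, so the stimulated control is the better calibrator.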